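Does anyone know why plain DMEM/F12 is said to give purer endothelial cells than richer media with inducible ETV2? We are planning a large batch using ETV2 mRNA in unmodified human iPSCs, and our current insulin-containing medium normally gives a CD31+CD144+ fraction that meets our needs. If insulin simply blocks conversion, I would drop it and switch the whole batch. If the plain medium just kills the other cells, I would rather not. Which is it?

That is unresolved: plain medium might aid conversion or might starve unconverted cells. In dense, high-copy inducible clones, it gives over 95% purity while cell numbers fall. Adding insulin lowers purity, but its share of the difference between media is unknown.

The benefit is not established for mRNA, so keep your working medium for this batch. Alongside it, run a few matched wells in plain DMEM/F12, not Advanced, and count live CD31+CD144+ cells on day three. Switch future batches if purity approaches 95%, adding wells and expanding if numbers are low.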